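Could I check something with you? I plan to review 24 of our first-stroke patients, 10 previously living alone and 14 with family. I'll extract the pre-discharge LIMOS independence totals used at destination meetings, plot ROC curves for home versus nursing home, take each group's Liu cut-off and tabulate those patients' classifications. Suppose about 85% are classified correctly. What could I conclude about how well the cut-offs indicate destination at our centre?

Imagine the cut-offs fail on next year's patients, although every score and destination was extracted correctly. The step your checks would have missed is using the same people to choose and test the thresholds. With groups of 10 and 14, each may contain only three to five nursing home discharges, and Liu's method will settle on whichever gap best separates those few people. One patient could move a cut-off substantially, and each changes the group's accuracy by 7 to 10 percentage points.

Optimism of roughly 10 points is quite plausible here. Even without it, 20 correct out of 24 has a 95% interval of about 63 to 95%. If two-thirds of your patients go home, predicting home for everyone already scores 67%, so much of the apparent advantage could disappear.

The meetings also use these totals to choose the destination, which builds in some agreement. That is acceptable for describing your decisions, but it prevents you from treating them as independent confirmation of the score, however many patients you add.

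You could conclude only that the fitted cut-offs reproduce about 85% of these 24 score-informed decisions. Accuracy in your other patients will probably be lower, and any difference between the two cut-offs may be chance. Report the counts as exploratory, compare them with always predicting the commoner destination, and repeat the threshold selection leaving out each patient in turn. Then test fixed cut-offs in a larger, separate series before using them.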